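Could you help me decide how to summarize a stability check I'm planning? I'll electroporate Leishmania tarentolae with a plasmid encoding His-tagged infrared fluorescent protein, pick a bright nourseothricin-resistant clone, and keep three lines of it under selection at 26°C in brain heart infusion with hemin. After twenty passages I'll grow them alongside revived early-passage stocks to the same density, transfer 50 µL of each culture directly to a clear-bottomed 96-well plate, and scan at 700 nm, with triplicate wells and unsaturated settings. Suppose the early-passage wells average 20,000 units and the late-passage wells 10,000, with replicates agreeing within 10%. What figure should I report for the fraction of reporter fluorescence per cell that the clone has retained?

I'm treating well fluorescence as a measure of reporter per cell, an approach built on dilute fluorophores in clear, dark solutions. It relies on low background and comparable light transmission, so I need to ask whether cells in brown broth qualify.

My first thought is autofluorescence. Broth and cells glow under blue or ultraviolet excitation, but much less near 700 nm, and hemin itself is essentially nonfluorescent. A shared background of 1,000 units would only move the ratio from 50% to 47%. It would take 5,000 to bring it to a third, which seems unlikely with a bright clone. An untransfected culture on the plate would supply the small correction.

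I also wonder about the biliverdin this reporter needs. Hemin-supplemented culture provides a source, and both sets grow side by side in the same medium to the same density. Chromophore supply, like scattering and absorption, should therefore be comparable, and I see no reason for a twofold difference.

With equal volumes and densities, I would report that about 50% of the early-passage fluorescence per cell remains after twenty passages under selection, giving the spread across the three lines. That is a population average, which could reflect either uniform dimming or some cells going dark.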